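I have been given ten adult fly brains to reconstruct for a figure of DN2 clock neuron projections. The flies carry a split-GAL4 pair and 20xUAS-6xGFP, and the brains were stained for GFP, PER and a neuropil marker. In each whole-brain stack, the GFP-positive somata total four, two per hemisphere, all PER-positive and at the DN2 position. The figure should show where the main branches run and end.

Before drawing, I need to know whether any other cells could own these fibers. That becomes a real problem when a broad GAL4 pattern is narrowed with GAL80 and the result is predicted from gene expression. Repression can fail in entire groups, as it does for s-LNvs and DN1as when cry-GAL80 is added to Clk206-GAL4. With such material, I would keep all the parent driver's cell types as candidates until I saw them unlabeled, and account for the survivors' arbors first.

These flies do not depend on GAL80, and the whole-brain counts already identify every labeled soma as a DN2 by position and PER. The target is labeled alone. I have no neighboring arbor to exclude, so ordinary tracing is right.

1. I will check the voxel dimensions and orient each stack using the neuropil channel.
2. I will start at each DN2 soma and follow its neurite through consecutive optical sections, since a maximum projection can make crossing fibers look joined.
3. I will trace all connected branches and record them as DN2. I expect one main branch across the dorsal midline and another running forward around the superior lateral protocerebrum toward the anterior optic tubercle.
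4. Where two DN2 fibers run too close to separate, I will draw a common tract. It still belongs to the cell type that the figure describes.
5. I will locate each ending against the neuropil boundaries in single sections, noting any place where the signal becomes too faint to follow.
6. I will compare the ten reconstructions, record which branches are consistent and choose a representative brain.

The legend will give the genotype, the stains and the soma counts. The stacks in hand are enough for this figure, so I can begin tracing today.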